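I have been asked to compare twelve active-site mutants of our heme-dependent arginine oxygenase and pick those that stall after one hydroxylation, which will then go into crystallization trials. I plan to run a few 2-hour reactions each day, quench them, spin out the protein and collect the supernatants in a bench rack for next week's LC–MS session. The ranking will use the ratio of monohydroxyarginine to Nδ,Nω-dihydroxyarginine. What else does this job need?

Those vials would wait at room temperature for different numbers of days. In such supernatants, the dihydroxy product is gone within a week while the combined monohydroxy signal climbs. A fully competent mutant could look stalled just because I assayed it first. My substrate-only blank would give no warning, as it has no product to lose.

I should start with wild type, sealing replicate protein-free aliquots with an internal standard and injecting them immediately, at 2 hours and after a week on the bench. The Nδ and Nω isomers coelute, so I need MS/MS fragments matched to synthetic standards to follow each one.

The 2-hour aliquot matters most. If an isomer grows fast enough without protein, as the dihydroxy signal falls, to explain its fresh level, I cannot count it as evidence of stalling. If it grows too slowly, I will look for its formation early in the reaction.

I am dropping the bench rack. I will try one short, fixed interval between quench and injection, and choose mutants only from those runs.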